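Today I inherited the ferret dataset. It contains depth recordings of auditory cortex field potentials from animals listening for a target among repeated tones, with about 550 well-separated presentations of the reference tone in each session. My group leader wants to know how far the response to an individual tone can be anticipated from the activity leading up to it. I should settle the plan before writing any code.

My inputs will be voltage level and a synchronization ratio, and the big decision is the ratio's numerator. I could copy 1–5 Hz, but that is an anesthesia convention, and waking states differ at higher frequencies too. In passively stimulated, awake mouse barrel cortex, it can hide around a third of what these inputs could explain. I have no such assurance for ferrets doing a task, so I need to fit the band afresh and measure whether it helps.

I will begin each session by holding back 30% of the tones. From the channel nearest layer 4, I will take the first 25 ms of the response, checking that this window suits auditory latency, remove the onset voltage, and retain two principal components.

For level, I will subtract the mean between 1000 and 200 ms before the tone from the mean of the final 10 ms. I must inspect the preprocessing, since a filter that smears the response backward would flatter my predictions.

Next comes the search. Each two-second prestimulus spectrum gives me R = power(a–b Hz)/power(1–50 Hz). I will try a = 1, 2 and 4, with b running from 5 to at least 40. A small adjustment to 8 or 10 Hz would be too timid, given that a sensible starting band in mice is about 1–27 Hz.

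For each candidate, a support vector machine will assign each component weight to a quintile from level and R, and I will predict the mean of that quintile. Five-fold cross-validation inside the training set will settle the band.

Only then will I evaluate the held-back tones, using one minus the ratio of summed squared errors to summed squared departures from the mean response. I will claim an advantage over 1–5 Hz only if it is larger than two resampling standard errors and shuffled trials yield no predictive power. Every score gets labeled with its band.

Additional depths can wait until this is done. So can fancier models, which cannot retrieve information my ratio has already thrown away.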